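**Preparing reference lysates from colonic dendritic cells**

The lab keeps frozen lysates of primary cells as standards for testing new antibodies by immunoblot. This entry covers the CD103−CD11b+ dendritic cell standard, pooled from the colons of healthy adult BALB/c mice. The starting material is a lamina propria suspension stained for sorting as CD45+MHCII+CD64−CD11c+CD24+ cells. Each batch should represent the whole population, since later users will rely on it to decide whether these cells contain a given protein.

Sort every batch using CD14 plus CD26.

1. Display both markers within the CD103−CD11b+ gate, because its CD14+ portion, usually about 30%, contains two cell types.
2. Reject CD14+CD26− events. These macrophages are negative for CD64, F4/80, CD88 and CX3CR1, so routine exclusion leaves their proteins in your standard.
3. Keep CD14+CD26+ and CD14−CD26+ events. Both are dendritic cells, and a CD14 dump would lose the former.
4. Check that a new strain's sorted CD26+ cells look dendritic and ingest little zymosan, since only one laboratory's evidence supports this scheme.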